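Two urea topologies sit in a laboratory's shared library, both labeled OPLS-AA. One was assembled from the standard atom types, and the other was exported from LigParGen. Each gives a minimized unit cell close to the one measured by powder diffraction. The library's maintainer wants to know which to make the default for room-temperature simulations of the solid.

Prefer the atom-type version, and confirm by running both for at least 10 ns at 300 K and ambient pressure, with 5 × 5 × 5 cells and independent axes, watching for lost order. Coulomb energies scale with products of charges, so LigParGen's much larger calculated charges effectively define another force field. Minimization crosses no barriers, so both cells stay near their starting point. Heat permits rearrangement, and LigParGen urea turns dense and amorphous, with charges the likely but unconfirmed reason. Cohesive energy sums attractions regardless of order, so it cannot replace watching the trajectory.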